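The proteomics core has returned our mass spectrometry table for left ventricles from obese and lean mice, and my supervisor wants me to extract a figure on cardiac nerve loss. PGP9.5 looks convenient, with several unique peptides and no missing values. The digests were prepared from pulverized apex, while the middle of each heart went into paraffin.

Unique peptides identify the protein, but I also need to know whose protein it is. PGP9.5 is UCHL1, and pulverizing the apex pooled the axonal supply with a much larger one from cardiomyocytes. The spectrometer therefore has the same blind spot as a western blot. Even in my lean controls, muscle probably contributes something like three quarters. Its expression can also move independently of nerves, as it does when it climbs after infarction.

I can't apply a correction factor. The evidence for that fraction is narrow, and I would need denervated or cell-specific knockout hearts to establish it in our model. The table entry will be reported as total myocardial UCHL1.

The nerve figure has to come from the paraffin blocks. I'll request PGP9.5 and troponin T co-staining, with tyrosine hydroxylase as a separate check on sympathetic fibers. After matching wall region, depth and orientation, I'll segment threadlike profiles outside myocytes and divide their area by myocardial area. I'll plot one mean per mouse relative to the lean average, with myocyte size beside it, since hypertrophy alone could lower density.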